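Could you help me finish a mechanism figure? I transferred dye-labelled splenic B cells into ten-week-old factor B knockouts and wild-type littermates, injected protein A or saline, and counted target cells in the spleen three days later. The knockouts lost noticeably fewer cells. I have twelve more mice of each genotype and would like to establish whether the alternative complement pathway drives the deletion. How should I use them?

Give all the remaining mice the same polyclonal IgG before challenge, and see whether the difference survives. Protein A acts through complexes with circulating IgG, and a lifelong knockout may have a different antibody pool. That could explain your entire gap. Matching total IgG wouldn't settle it, since subclasses range from ineffective to fully effective.

Split each genotype between protein A and saline, and pre-bleed for total IgG and subclasses. Inject 1 mg of human IgG from one batch intraperitoneally. Don't substitute a monoclonal, which can make the challenge fatal. Transfer labelled cells from one donor pool 24 hours later, and challenge four hours after that. Harvest at 72 hours and confirm serum IgG.

Within each genotype, calculate depletion as 1 − (treated target recovery / mean saline recovery), then report the gap with a confidence interval. Your earlier saline groups provide a rough check that IgG alone removes nothing.

A persistent gap makes a direct role more plausible. If it closes, write that factor B is not required under these conditions, since added IgG could hide a modest contribution.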